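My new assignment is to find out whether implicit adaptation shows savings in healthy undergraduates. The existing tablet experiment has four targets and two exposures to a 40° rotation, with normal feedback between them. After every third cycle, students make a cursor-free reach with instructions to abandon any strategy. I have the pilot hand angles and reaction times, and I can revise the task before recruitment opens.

What would a rise on those cursor-free reaches mean? If students carry over a fraction λ of their strategy, Δprobe ≈ Δimplicit + λ × Δaim. They will recall the strategy almost immediately on reexposure, making Δaim large just where I'd look for savings. Supposing 20° more aiming and 15% leakage, I'd gain 3° with no implicit improvement. Identical schedules won't cancel that. Leakage is inferred from disagreement between methods, so I can't just subtract a known λ.

I'll therefore run two versions without switching. In the rotation version, students always try to hit the target and report their aim before each reach. Hand angle minus report gives implicit adaptation. Reporting may encourage aiming, so both exposures need the same procedure. In the cleaner version, I'll clamp the cursor at 15° for 90 cycles per exposure, explain that they can't steer it, and have them ignore it and reach straight.

Every exposure ends with ten no-feedback cycles aimed at the target. I'll hold the preceding pause constant, as about a quarter of adaptation fades within a minute.

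Residual adaptation would also imitate savings. Rotation washout gets at least as many veridical cycles as learning did. The clamp gets reversed until median hand angle holds within 5° of the target for six cycles, so students never see their drift, followed by at least thirty veridical cycles. One-minute breaks will expose rebound.

That feedback can itself take a few degrees off later adaptation. I need first-exposure controls with matched veridical practice before blaming prior exposure. Continuous clamping would only address fatigue.

I'll preregister cycles 3–7 and the last ten, two-sided tests, and a whole-curve cluster permutation test, recruiting generously for the uncertain early effect. Clamped students should show flat reaction times, have aftereffects near their plateau, and deny re-aiming. Finally, I'll compare versions, because clamps capture only recalibration and other tasks may show apparently implicit savings.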